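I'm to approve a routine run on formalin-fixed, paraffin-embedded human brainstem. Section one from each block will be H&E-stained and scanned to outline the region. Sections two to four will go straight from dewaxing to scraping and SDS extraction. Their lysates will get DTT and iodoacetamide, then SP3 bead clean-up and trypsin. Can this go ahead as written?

The chemistry happens in crude lysate, and there's a staining step upstream. That combination makes me pause, since residues from one procedure can suppress the next. When H&E tissue is reduced and alkylated before clean-up, peptide yield can drop by up to 80%, probably because of eosin. Such tissue needs its bead washes first to yield normally.

For that to happen, though, dye has to reach the tube. Following each section through, I see that the stained one goes only to the scanner. The three that we extract never meet the stain, so their lysates contain no eosin.

I'll approve the plan unchanged. We'll reduce and alkylate in the lysate, bind the proteins in about 70% acetonitrile, wash, and digest overnight.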